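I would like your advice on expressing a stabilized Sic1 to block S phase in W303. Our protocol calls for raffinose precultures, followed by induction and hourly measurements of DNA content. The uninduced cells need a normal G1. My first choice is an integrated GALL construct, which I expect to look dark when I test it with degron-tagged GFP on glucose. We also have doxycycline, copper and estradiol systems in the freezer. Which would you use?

Use full-length GAL1. Although GALL reaches only about 2% of its induced level, GALL makes more protein during raffinose growth, which is when you need Sic1 off. Your test would miss this for two reasons: glucose keeps both promoters tight, and a degron conceals the leak even in raffinose.

The freezer systems are not automatically better. In glucose, expect a standard doxycycline system to leak around 1% of induced GAL1 output, copper more and estradiol less. All three are leakier there than either galactose promoter.

If you want to rank them for your protocol, integrate each as a verified single copy driving GFP without a degron. Read steady-state fluorescence in the medium you would actually use before induction, and subtract the signal of reporter-free cells grown in it. Divide by the corrected signal of GAL1 driving the same GFP after overnight induction in log phase.

You need not wait for that comparison. Make a single-copy GAL1 integrant of your Sic1 allele, propagate it on glucose, and start raffinose cultures only when preparing to induce.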